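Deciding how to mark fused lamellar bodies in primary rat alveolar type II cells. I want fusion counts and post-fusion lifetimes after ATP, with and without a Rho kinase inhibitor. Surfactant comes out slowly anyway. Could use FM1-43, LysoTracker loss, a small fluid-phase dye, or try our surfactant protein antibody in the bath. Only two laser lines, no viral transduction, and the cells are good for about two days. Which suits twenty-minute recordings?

Use FM1-43 in the bath. It enters through the fusion pore and brightly stains the surfactant, and because that leaves slowly, each fusion gives a lasting spot that is easy to count. Start with 2 to 4 µM, present throughout, and excite at 488 nm.

Use your second line for LysoTracker, loaded at 50 to 100 nM for 20 minutes and washed out. Its abrupt loss followed by an FM1-43 rise confirms and times each fusion, although alone it tells you nothing about what follows. Choose Deep Red if you have a 633 or 640 nm line. Otherwise use Red, scan sequentially and check single-dye controls, because FM1-43 emission is broad.

Record at 37 °C every 2 to 3 seconds at low power, with a 2 minute baseline before adding 100 µM ATP. For Y-27632, pretreat with 10 µM for 30 minutes and keep it present. Count fusions per cell, including nonresponders, and normalise to the starting number of lamellar bodies. Add ATP gently, since mechanical disturbance also triggers secretion, and run a buffer-only control.

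The FM1-43 lifetime measures how long surfactant stays at the site, so it won't tell you when the pore closes or membrane is retrieved. Many spots will outlast the recording. Treat those as censored in a survival analysis, and report the fraction remaining ten minutes after fusion. Rho kinase inhibition may also slow compression of the fused body, so measure its diameter over time.

If by lifetime you mean time open to the bath, a small fluid-phase dye is better. Add sulforhodamine B at set times in separate dishes and score which fused bodies still fill. I would skip the antibody, which enters narrow pores poorly and could hinder release.

Plate on glass and run vehicle and inhibitor alternately on the same day after isolation, since the cells change quickly in culture. Use at least three isolations, with the rat as your replicate.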